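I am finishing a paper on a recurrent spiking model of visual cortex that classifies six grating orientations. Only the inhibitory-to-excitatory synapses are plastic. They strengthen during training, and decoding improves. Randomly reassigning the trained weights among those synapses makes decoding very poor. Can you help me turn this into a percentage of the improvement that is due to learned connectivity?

Reassignment can leave strongly driven neurons short of inhibition, so that loss may overstate what connectivity contributes. Build a never-trained control from your initial weight distribution. Since only inhibitory-to-excitatory weights changed, scale those to their trained mean, which reproduces the final excitation/inhibition balance. Freeze plasticity, present the same gratings, confirm similar firing statistics and fit a new decoder.

Report 100 × (trained − control)/(trained − initial), using held-out accuracy with intervals across seeds. The control may recover nearly all the improvement, in which case balance is sufficient for this task.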